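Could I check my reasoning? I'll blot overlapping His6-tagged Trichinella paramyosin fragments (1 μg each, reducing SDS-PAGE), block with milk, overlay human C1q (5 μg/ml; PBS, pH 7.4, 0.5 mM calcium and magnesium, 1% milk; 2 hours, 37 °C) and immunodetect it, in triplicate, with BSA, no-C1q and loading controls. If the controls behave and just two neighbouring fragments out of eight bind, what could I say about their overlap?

The natural reading is that the sequence shared by those two fragments contains a C1q-binding site. What else could make them light up? They both carry His6, so I'd wonder whether C1q is sticking to the tag. But all eight have that tag, loaded in comparable amounts and denatured in the same way, so tag binding should show up across the panel. To produce your pattern, it would have to be accessible in only two fragments that also happen to be neighbours. Your six negative fragments are already a good tag control. The no-C1q blot rules out direct binding by the detection antibodies, and BSA covers general stickiness.

So, with the same pattern in all three replicates, you could say that both fragments bind C1q and that the site most likely lies in their overlap. Since binding survives reducing SDS-PAGE, it probably depends on a linear sequence or a local structure that readily refolds on the membrane. Your reasoning holds, and I'd report those shared residues as the inferred binding region.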